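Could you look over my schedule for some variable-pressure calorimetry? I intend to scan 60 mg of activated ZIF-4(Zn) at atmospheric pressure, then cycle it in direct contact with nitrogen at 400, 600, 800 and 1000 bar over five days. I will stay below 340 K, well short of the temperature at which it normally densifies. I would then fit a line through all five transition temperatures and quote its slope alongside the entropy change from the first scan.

Your first scan will describe a material you no longer have by day five. Changes start within hours under nitrogen near 1 kbar. Expect the recovered powder to transform some 50 K higher, presumably because gas stays in its pores, and to show about a tenth of the entropy change. Staying below 340 K won't protect it, since long runs produce the dense polymorph even there.

1. Record a broad ambient scan and room-temperature diffraction before loading, and repeat both after the entire schedule. Extend the scan enough to catch a weak, displaced peak.
2. Follow the ambient transition after increasing exposures, and pair the pressure runs with the post-exposure result.
3. Fit only the four pressurized temperatures, as even the recovered ambient point lies below their line. Check the slope and heat with isothermal sweeps.
4. Use diffraction to find f = 1 − dense mass fraction − mass fraction of framework that does not transform on cooling. Report ΔS and ΔS/f, the latter as a lower bound if you miss any inactive material.

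Quote your slope with those post-exposure entropies, and give the first scan its own table.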